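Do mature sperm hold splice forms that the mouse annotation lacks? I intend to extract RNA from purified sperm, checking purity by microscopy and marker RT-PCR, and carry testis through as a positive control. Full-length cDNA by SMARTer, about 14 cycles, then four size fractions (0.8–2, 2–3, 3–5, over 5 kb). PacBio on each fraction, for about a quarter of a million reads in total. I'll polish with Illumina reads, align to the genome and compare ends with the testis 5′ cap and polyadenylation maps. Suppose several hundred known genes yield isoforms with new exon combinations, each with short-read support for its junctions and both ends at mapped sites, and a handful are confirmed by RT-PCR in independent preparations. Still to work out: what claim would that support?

This would support the claim that mature mouse sperm contain full-length splice isoforms absent from the current annotation, arising from at least several hundred known genes.

The long reads show which exons occur together in one molecule. Illumina support makes it unlikely that the junctions are long-read or alignment errors, and ends at mapped cap and polyadenylation sites argue that the molecules are intact transcripts. RT-PCR in independent preparations shows that the tested examples recur beyond one library, while microscopy and marker checks support assigning the RNA to sperm.

Is a quarter of a million reads too thin? Spread over four fractions, that is roughly 60,000 each, so rare isoforms will certainly be missed and deeper sequencing would lengthen the list. That would matter if I were claiming a complete catalogue, or that a particular isoform is absent. My question is whether unannotated forms are present, and failing to sample some molecules does not undo the evidence for those I did sequence. The depth is adequate, and the count is best reported as what was detected at this depth.

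For the write-up, I'll state that sperm carry unannotated, intact isoforms of several hundred genes, give the annotation version, and identify the ones independently confirmed. Since mature sperm are essentially transcriptionally silent, I'll describe these RNAs as held in sperm, most likely having been made and spliced earlier in spermatogenesis.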